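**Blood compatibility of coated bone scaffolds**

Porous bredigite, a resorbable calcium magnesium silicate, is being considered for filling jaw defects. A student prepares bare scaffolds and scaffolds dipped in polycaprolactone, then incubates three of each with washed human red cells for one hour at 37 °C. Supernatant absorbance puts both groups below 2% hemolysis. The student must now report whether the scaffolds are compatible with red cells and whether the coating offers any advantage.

A dissolving ceramic keeps changing the liquid around it, so scaffolds that look equally harmless after one hour can differ by tens of percentage points in lysis after a day. The student therefore needs readings at both 1 and 24 hours.

Prepare separate triplicates for each duration, holding scaffold mass, volume and buffer constant. Because cells age and scaffolds shed particles, each duration needs its own saline control, water-lysed control and cell-free scaffold blanks. Incubate at 37 °C, pellet the cells and spin the supernatant again. Define A as absorbance at 541 nm minus that at 700 nm, less the matching blank. With controls of the same age, calculate:

Hemolysis (%) = 100 × (A_sample − A_saline)/(A_water − A_saline).

Report both values and judge the coating by the later one. Until then, claim only that no hemolysis was detected at one hour.

Evidence for this delay is limited, and the longer test will show whether it applies to bredigite. Closed tubes probably exaggerate damage, so late lysis calls for follow-up without proving harm in patients.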